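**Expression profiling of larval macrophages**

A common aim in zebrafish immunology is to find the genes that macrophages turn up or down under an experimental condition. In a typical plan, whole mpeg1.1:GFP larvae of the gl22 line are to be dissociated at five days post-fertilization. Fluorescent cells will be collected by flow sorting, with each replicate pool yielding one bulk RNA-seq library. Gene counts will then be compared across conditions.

The collected pool holds more than macrophages. It includes cells with neutrophil, metaphocyte, dendritic-like and NK-like markers, and unidentified cells expressing skin and collagen genes. Reading it as pure assigns their transcripts to macrophages, and a change in the mixture can pass for regulation.

The other immune cells contain *mpeg1.1* RNA and probably make their own GFP. Some cells may instead enter through autofluorescence, doublets or attached macrophage fragments. Neither the contaminating share nor its effect on bulk profiles is settled, so the essential step is to measure purity before making libraries.

1. Choose a purity target in advance, such as 95%.
2. Prepare HCR in situ hybridization probes for the macrophage marker *mfap4* in one color. In a second color, pool *mpx* (neutrophils), *cldnh* (metaphocytes), *hepacam2* (dendritic-like), *eomesa* and *gata3* (NK-like), and *col1a2* (skin/collagen). Confirm each probe in intact larvae.
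3. Stain slides of sorted cells from every condition, and include a slide without probes.
4. Divide the number of cells showing only *mfap4* by the total examined. This estimates purity but does not reveal how other cells got in. Proceed if every condition meets the target.
5. Otherwise, first try crossing in a second macrophage reporter, such as red *mfap4*. Collect live, double-positive singlets, excluding neutrophils with a third color if possible.
6. Repeat the counts and search the GFP-only fraction for macrophages. The double sort is not a proven remedy, and it could leave some subsets behind.
7. Use identical gates across replicates, and monitor the same markers in the finished libraries.

Single-cell RNA-seq, with identities assigned by markers and confirmed by HCR, is also workable, though it is not established as superior to a refined sort. GFP alone suffices to enrich for that method or to study the whole fluorescent pool.

For a macrophage-specific bulk profile, sequence only a sort that passes. If none does, change to single-cell sequencing or report a mixed GFP-positive population.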